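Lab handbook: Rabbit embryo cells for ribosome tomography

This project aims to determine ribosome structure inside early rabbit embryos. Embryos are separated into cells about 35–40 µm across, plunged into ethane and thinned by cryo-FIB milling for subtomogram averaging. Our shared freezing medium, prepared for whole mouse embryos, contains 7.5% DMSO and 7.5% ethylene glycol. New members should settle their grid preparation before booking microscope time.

Approving the shared medium because the ice looks clean would confuse adequate freezing with good imaging. Small cells generally need less cryoprotectant, and any surplus weakens the protein-to-solvent contrast used for alignment.

1. Prepare a series around 2.33% of each agent, such as 1.75%, 2.33% and 3.5%. Mouse blastomeres of 35 µm vitrify reliably at 2.33% but incompletely at 1.75%. The rabbit threshold needs its own test.
2. Equilibrate for 3 minutes in 1.75% of each, then 3 minutes at the test concentration, to soften the osmotic change.
3. Spread the cells apart, because clusters vitrify poorly. Aim to plunge within ten minutes of starting dissociation.
4. Inspect lamellae from several grids for crystalline ice. Extend the series downward if everything passes, or upward if everything fails.
5. Adopt the lowest reliably vitreous concentration. This choice matters most, since ice inspection cannot expose an excess.
6. Compare contrast at matched thickness and defocus, because both alter it independently.
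7. Confirm that reaggregated, unfrozen cells form blastocysts, to check for dissociation damage.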